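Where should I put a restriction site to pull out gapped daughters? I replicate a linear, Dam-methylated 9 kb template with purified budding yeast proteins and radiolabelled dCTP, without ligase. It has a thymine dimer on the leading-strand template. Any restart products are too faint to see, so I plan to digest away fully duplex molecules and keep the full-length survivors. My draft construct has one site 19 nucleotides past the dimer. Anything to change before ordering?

Add two different unique sites, near 50 and 85 nucleotides. Lagging-strand daughters can survive your close cut and inflate apparent restart, whereas re-priming gaps can exceed 85 nucleotides. Digest full-length DNA with DpnI plus one, two or all three enzymes, then run native and denaturing dimensions. Keep the shortest window that removes Okazaki fragments from the resistant band while retaining stalled and restart strands. Cutting far downstream proves nothing, since lagging-strand daughters are duplex there too. These distances rest on qualitative evidence, and losing shorter gaps makes your yield a lower bound.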